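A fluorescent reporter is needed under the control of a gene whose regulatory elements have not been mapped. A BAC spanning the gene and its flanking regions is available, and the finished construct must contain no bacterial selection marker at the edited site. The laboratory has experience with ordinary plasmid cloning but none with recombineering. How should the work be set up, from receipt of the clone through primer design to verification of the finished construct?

Use two-step galK recombineering in SW102, which leaves neither marker nor scar. Insert the reporter at the start codon, keeping the introns and flanks because any of them could hold regulatory elements.

On receipt, streak on 12.5 µg/ml chloramphenicol, freeze stocks, and confirm the clone by end sequencing and digestion. Handle the DNA with wide-bore tips and never vortex it. Electroporate it into SW102, recheck the digest, and grow at 30 to 32°C.

Design two primer pairs, one for galK and one for the reporter with its polyadenylation signal. Each primer needs about 20 priming bases preceded by 50 bases of repeat-free homology, with both pairs using the same arms flanking the ATG. Treat the products with DpnI and gel purify them.

At an OD600 near 0.6, induce at 42°C for 15 minutes, wash in ice-cold water, and electroporate about 100 ng of galK product. Wash in M9 salts, plate on galactose minimal medium for three days, and purify on MacConkey galactose. Repeat with the reporter, recovering for 4.5 hours before selecting on glycerol minimal medium with 0.2% 2-deoxygalactose. Include uninduced controls.

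Deletions also survive counterselection, so check both junctions, sequence the insert, and compare digests with the parent. Allow six to eight weeks. If a short scar is acceptable, FRT-flanked kanamycin removed with Flp is easier.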